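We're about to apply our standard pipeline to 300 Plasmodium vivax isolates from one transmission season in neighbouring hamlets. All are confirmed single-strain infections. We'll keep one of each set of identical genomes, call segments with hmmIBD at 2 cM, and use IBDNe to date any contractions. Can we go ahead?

Most reviewers would ask about mixed infections, but your single-strain isolates dispose of that.

I'm more interested in your tight sampling, combined with a filter that catches only exact copies. Near copies pass such a filter, and a handful of extreme pairs can pull a joint fit out of shape at times unrelated to their own ancestry.

Your near copies would be sibling parasites, which often share a quarter to half of their genomes. In falciparum-like simulations, segments whose common ancestor lived under 1.5 generations ago produce part of a spurious dip around generation 20, even with a good caller. Your pipeline would date that as a contraction. Experience varies among labs, so for vivax treat it as a possibility to test.

Add a simulation of a smooth history with your sample size, marker density and recombination rate. Use its genealogies to find the segments younger than 1.5 generations, remove overlapping calls in the same pairs, and compare curves before and after, for true segments too. For the isolates, divide pairwise shared length by map length and rerun after pruning at, say, 0.5, 0.35 and 0.25. Try those thresholds in the simulation, as this substitute is unvalidated and can push recent sizes too high. Stay at 2 cM, because a higher minimum spares sibling segments and harms older estimates, and date no contraction without independent evidence.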